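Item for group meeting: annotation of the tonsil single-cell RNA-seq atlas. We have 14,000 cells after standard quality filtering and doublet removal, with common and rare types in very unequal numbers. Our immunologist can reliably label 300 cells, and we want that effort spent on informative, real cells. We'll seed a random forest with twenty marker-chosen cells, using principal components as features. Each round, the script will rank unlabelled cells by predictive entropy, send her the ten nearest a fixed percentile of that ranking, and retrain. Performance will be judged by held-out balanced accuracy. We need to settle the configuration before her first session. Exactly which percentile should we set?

The highest-entropy cells are those on which the forest is most divided, so they are the natural ones to label. The reason to back away from the top would be that it fills with doublets and damaged cells. Here both have already been filtered. Some will survive, but they need not dominate: a doublet of two types may split the vote just two ways, whereas a real cell from an unseeded population can scatter it across many classes.

What would backing away cost? With 14,000 cells, the 95th percentile is about 700 places down and the 75th is about 3,500 down. A rare population of fifty confusing cells could sit entirely above either point and keep being missed. Balanced accuracy gives that population the same weight as naive B cells, so this would be an expensive loss.

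I also need to consider how each round alters the next. Labelling a real, unfamiliar group generally lowers its neighbours' entropy, so the queries move elsewhere. Batches of ten limit redundancy and allow about 28 retrainings, which should also soften the crude ranking from twenty seeds. Tonsil continua, such as germinal centre states, could keep attracting queries, but those are real cells, and a lower percentile would sample such boundaries too. Unlabellable cells could return indefinitely if left in the pool, which is easy to prevent.

I would set the 100th percentile, meaning the ten unlabelled cells with the highest entropy each round. The one precaution is to let her reject an uninterpretable cell, remove it from the pool and offer the next in rank. I am reasonably confident that ordinary maximum-entropy sampling is the right choice for this filtered dataset.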